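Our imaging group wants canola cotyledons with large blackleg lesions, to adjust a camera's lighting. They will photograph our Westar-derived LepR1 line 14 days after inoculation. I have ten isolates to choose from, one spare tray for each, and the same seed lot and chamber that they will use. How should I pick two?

I would be ranking isolates on a single stock, and a stock's own weaknesses can pass for properties of whatever is tested on it. This very background can blunt LepR1, letting some avirulent isolates score 7 or 8 out of 9. That misleads anyone who takes the score to mean that the gene has been overcome.

It may well happen in my trays. But the request is for large lesions on this line, under these conditions, and a lesion permitted by weak resistance serves the camera just as well. Neither explanation would change my choice.

I will inoculate eight seedlings per isolate, score at day 14, and hand over the two isolates that give the most consistently large lesions.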